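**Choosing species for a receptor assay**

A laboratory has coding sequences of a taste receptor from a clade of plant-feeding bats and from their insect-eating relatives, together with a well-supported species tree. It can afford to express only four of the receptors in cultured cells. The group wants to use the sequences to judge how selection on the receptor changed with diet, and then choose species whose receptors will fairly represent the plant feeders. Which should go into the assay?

A single test of all the plant feeders could suggest that selection tightened throughout, leading the laboratory to omit a lineage in which it weakened. RELAX fits ω(test) = ω(reference)^K, where ω is dN/dS, with K above 1 meaning intensification and K below 1 meaning relaxation. All test branches share one K, so one lineage can produce a highly significant answer that is backwards for another with the same diet.

Establish how many selective patterns need representing before choosing species.

1. Place verified premature stops, frameshifts and splice-site mutations on the tree. Retain pseudogenes that align, masking the disrupted codons.
2. Divide the plant feeders at their deepest well-supported splits before seeing any test results, even if all copies are intact. Avoid groups of only a few short branches.
3. Obtain a provisional K for the whole clade against the insect eaters.
4. Test each subclade, internal branches included, against those same insect eaters. Specify that reference explicitly and leave the other plant feeders unlabelled. Correct for multiple tests.
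5. Compare the directions of K as well as the p-values. If they conflict, report the subclades individually and repeat the pooled test without the apparent driver.
6. Check against branch-model dN/dS and the mutation map. Intensification alongside pseudogenes warns of mixed regimes or misalignment. Rerun without pseudogenes to learn whether the intact copies are relaxed too, and apply the same groups to related receptors to see whether the shift is gene-specific.

Step 5 decides the sampling. If directions agree, the pooled result is a fair guide. If they conflict, assay intact receptors from each contrasting subclade alongside an insect eater's. Treat a nonsignificant subclade as unresolved. Do not discard a relaxed receptor as dead, since it may still work. Where a copy is too eroded to align, its inactivating mutations supply the evidence.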